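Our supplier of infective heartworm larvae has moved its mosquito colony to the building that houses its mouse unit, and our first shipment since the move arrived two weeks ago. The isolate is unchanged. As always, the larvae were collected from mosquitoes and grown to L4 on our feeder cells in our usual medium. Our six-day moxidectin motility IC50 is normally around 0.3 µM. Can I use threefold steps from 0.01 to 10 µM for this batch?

An IC50 like yours comes from larvae that stay motile in culture but develop poorly, which probably makes them easy to paralyse. It misleads when applied to L4 reared inside a host, for which the series must extend two to three logs higher. Your new larvae went from mosquitoes to feeder cells, just as the earlier ones did, so your reference still applies. Run 0.01 to 10 µM with a matched vehicle control, score immotility on day six, and fit as usual, checking that the responses straddle 50%.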